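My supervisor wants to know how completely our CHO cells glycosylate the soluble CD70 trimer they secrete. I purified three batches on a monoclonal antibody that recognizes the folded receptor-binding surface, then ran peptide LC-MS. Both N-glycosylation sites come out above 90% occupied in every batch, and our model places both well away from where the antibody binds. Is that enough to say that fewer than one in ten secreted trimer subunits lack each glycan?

Best answer: No, those numbers describe only the captured fraction. A conformation-dependent antibody selects whole molecules, so even distant sites can read around 20 percentage points or more too high. Every batch shares that bias.

Express a His-tagged version and split at least two independent harvests between your antibody and nickel resin followed by size exclusion. Confirm the trimer on a native gel, analyze both preparations identically, and report the nickel-route occupancies for secreted trimer. Evidence on the size and direction of the bias is limited, so compare routes at each site instead of subtracting a fixed amount.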